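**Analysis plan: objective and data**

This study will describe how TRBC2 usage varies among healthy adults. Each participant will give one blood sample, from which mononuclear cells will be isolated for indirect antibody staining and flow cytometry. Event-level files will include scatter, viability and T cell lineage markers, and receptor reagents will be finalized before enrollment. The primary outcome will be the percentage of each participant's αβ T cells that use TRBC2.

Nearly all healthy αβ T cells express either TRBC1 or TRBC2, so a sound stain for both leaves few unassigned. We will use this property to qualify reagents, since a positive gate alone can undercount. Indirect SAM.2 staining yields lower frequencies than JX1.1, although the evidence is limited and results are mixed across laboratories.

**Qualification.** Candidate clones will each be combined with JOVI.1 on cells from several healthy donors. We will verify secondary specificity and an undiminished JOVI.1 signal. Within live CD3+TCRγδ− singlets, acceptance will require two distinct clusters with few double-negative or double-positive events. Neither a plausible ratio nor a clean fluorescence-minus-one control will suffice.

**Contingency.** If no candidate qualifies, the TRBC1-negative fraction will be reported as inferred usage, solely for samples with two clean TRBC1 peaks. This provision will not extend to patients, in whom TRBC1 alone can mislead.

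**Primary calculation.** Values will not be normalized to single-positive events, because bias from missed cells would persist. Using the best-separating qualified pair, we will report TRBC2+ events as a percentage of all gated events, including double negatives.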